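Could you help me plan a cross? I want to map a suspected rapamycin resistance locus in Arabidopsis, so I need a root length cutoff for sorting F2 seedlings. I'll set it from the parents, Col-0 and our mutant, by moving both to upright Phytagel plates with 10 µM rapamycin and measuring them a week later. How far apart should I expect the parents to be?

Expect little separation attributable to the drug, even if your mutant is resistant. On these plates, wild-type roots stop being inhibited after one or two days. Their length after a week mostly reflects recovered growth, so your cutoff could put sensitive seedlings in the resistant pool.

Work out the scoring on the parents first. Transfer each to drug and solvent plates, all containing 0.1% DMSO. Mark the tips at transfer and daily, then scan and measure the intervals. For each parent, divide each day's growth on rapamycin by its own control growth that day.

Col-0 should dip and then return towards 1, while the mutant's course has to be measured. If the early dip is large and repeatable enough to separate them, the first thing to try is scoring both over the same early period, probably the first day or two. You would then be mapping an early response, which may differ from lasting resistance.

Sow the F2 once that score reliably tells the parents apart.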